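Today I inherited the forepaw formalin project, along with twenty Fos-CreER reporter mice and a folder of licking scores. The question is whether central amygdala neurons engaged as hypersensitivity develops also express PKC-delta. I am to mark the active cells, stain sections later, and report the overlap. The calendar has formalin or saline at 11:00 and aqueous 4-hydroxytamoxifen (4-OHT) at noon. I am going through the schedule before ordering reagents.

Noon dosing follows peak Fos, but it would also capture neurons excited by my grip and the needle, distorting the overlap. Saline counts cannot tell me which cells those are. I will dose at 16:00 instead, when injection-induced CreER should have waned and formalin should still be driving activity. Losing some acute-only cells suits my question.

Support for five hours is preliminary, so I will first try both treatments at two and five hours against 4-OHT alone. I want saline near baseline with formalin still high, even at the cost of fewer cells.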